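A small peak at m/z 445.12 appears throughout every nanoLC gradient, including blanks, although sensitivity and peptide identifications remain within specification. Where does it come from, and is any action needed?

This is almost certainly protonated dodecamethylcyclohexasiloxane, the familiar polysiloxane background ion at m/z 445.1200. With sensitivity and identifications in specification, no action is needed.

Volatile siloxanes enter laboratory air from deodorants, cosmetics, silicone tubing and building materials. They ionise at the open nanospray source, which is why you see the signal throughout the gradient and in blanks. Changing solvents or washing the column is unlikely to affect it.

You can confirm the assignment from an existing blank:

- The ion should be singly charged and, on a calibrated high-resolution instrument, within a few ppm of 445.1200.
- Related siloxanes often appear at m/z 371.101 and 519.139, spaced by 74.019, sometimes with an ammonium adduct at 462.147.
- Silicon makes the M+1 and M+2 isotope peaks noticeably larger than those of a peptide of similar mass.

It rarely costs any sequencing time, because most DDA methods already exclude singly charged precursors. If you include them, as in immunopeptidomics, add these masses to an exclusion list with a tolerance of about 10 ppm.

Note its usual intensity in your QC log, and investigate only if the pattern changes:

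- A large, sustained rise usually reflects the room air, so check for new cleaning products, fresh sealant or altered ventilation. If you cannot remove the cause, a clean gas flow around the source can help.
- Distinct chromatographic siloxane peaks suggest contamination from septa or sample handling. Compare with a fresh blank in an uncapped vial.
- Sudden dropouts, along with the peptide signal, suggest unstable spray, so check the emitter and look for bubbles.

The peak also makes a useful free calibrant. On an Orbitrap, you can enter 445.12003 as a positive mode lock mass to correct drift, provided it lies within your scan range and is reliably detected. If you ever reduce the background, check first whether any methods depend on it.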